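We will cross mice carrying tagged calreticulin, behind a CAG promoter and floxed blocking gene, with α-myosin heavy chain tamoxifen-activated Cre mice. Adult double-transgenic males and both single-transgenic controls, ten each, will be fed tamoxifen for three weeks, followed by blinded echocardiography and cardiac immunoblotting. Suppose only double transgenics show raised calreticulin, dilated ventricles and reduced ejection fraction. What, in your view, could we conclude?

The design requires two transgenes to come together before calreticulin is switched on, and it tests each separately under the same treatment. The Cre-only mice matter because tamoxifen-activated Cre can itself depress cardiac function. Their normal hearts show that this feeding regimen does not account for the phenotype. The calreticulin-only mice cover the insertion site and the blocking gene, while induction in adults avoids effects on heart development.

Because CAG is active in most tissues, it is reasonable to ask whether calreticulin could be expressed elsewhere and harm the heart indirectly. One route is read-through of the blocker. That needs no Cre, so it would occur equally in the calreticulin-only mice, and their hearts are normal. The other route is recombination outside the heart. The α-myosin heavy chain promoter largely confines Cre to cardiac muscle cells, however, and this explanation would need enough stray activity in another organ to cause a systemic illness that dilates the ventricles within weeks, while the confirmed overexpression in the heart itself did nothing. Nothing here suggests that, and it does not alter the interpretation.

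A direct effect is also biologically reasonable. Calreticulin is a calcium-binding chaperone of the endoplasmic reticulum, so an excess could disturb calcium handling or protein processing in myocytes, although these measurements do not say which. Ten animals per group, read blind, is adequate for a clear change in chamber size and ejection fraction, and the immunoblot places the raised protein in the affected organ and only in the affected genotype.

You could conclude that inducing calreticulin overexpression in the cardiomyocytes of adult male mice is sufficient to cause ventricular dilation and systolic dysfunction, the picture of a dilated cardiomyopathy.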